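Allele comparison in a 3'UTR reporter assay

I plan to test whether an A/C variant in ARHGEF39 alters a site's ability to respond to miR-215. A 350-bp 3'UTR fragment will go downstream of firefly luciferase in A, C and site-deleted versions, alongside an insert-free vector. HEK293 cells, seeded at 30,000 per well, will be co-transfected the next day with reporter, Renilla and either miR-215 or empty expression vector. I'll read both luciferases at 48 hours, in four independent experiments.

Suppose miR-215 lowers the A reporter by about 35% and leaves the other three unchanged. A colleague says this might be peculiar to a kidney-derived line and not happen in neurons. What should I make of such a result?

You could conclude that the variant alters the site's response: the A allele supports repression by miR-215, and C loses it. The unchanged deletion and insert-free reporters tie the effect to that site and argue against a general effect on luciferase.

The kidney origin is unlikely to change this. Recognition depends on base pairing and Argonaute machinery that neurons share, you supply the miRNA yourself, and both alleles face the same cellular background. HEK293 cells are therefore a suitable host for your question. How much endogenous ARHGEF39 changes in neurons depends on their miR-215 levels and is a separate question from whether the site can respond.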